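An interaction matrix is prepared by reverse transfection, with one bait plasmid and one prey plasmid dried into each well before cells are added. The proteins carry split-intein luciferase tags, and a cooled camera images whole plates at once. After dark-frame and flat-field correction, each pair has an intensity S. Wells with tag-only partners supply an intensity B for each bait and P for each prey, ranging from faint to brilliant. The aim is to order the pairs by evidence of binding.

A quick ranking by S/(B × P) can put faint non-binders above bright, real partners. The reason follows from how the light arises.

B and P track the amounts of the two proteins. If chance encounters obeyed simple mass action and the readings tracked abundance perfectly, background would equal k(B × P). Cells guarantee neither condition, so leave the exponent free:

background = k(B × P)^β.

Let binding multiply this background by a factor F. Then S = Fk(B × P)^β, and division gives

S/(B × P) = Fk(B × P)^(β − 1).

Expression cancels only when β is one. Supposing β were two thirds, a thousandfold increase in the product would cut the ratio tenfold with no change in binding.

To isolate F, take base-ten logarithms and write α for log k:

**log F = log S − α − β·log(B × P).**

Non-binders have F near one, so they trace the line log S = α + β·log(B × P) and reveal both unknowns. The procedure follows directly.

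1. Include dozens of implausible pairings spanning the matrix's range of products, using outside proteins if the set is functionally related.
2. Image them in the same experiment as the candidates, known binders and tag-only wells.
3. Estimate α and β by least squares from the implausible pairings alone, since F cannot be assumed to equal one elsewhere.
4. Order all pairs by log F, and place the threshold at the negatives' 95th percentile.
5. Verify that withheld negatives scatter tightly around zero without tilt or curvature, and label any score that requires extrapolation.

The power law is an empirical description with limited testing behind it. Check whether log F separates known binders from withheld negatives better than S or the simple ratio does. Finally, F reflects only binding that the tags can report, so a value near one cannot rule out an interaction.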